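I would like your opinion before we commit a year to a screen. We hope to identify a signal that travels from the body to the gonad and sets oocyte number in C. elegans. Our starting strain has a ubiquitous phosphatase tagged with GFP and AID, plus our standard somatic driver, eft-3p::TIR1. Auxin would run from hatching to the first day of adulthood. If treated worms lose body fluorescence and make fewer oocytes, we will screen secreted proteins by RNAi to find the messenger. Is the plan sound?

The screen depends on something you have not yet shown, which is that the phosphatase acts outside the germ line. Over an exposure this long, your driver can remove a target from germ cells almost entirely. That happens with DAF-16, and if it happens with your phosphatase, there may be no messenger to find. Published results vary between labs, so test it directly.

1. Start with the germ cells, since this matters most. Image them in first-day adults raised with and without your intended auxin dose, and confirm somatic depletion in the same animals.

2. Add the tagged strain without TIR1. Both your driver and the germline driver below can cause partial loss without auxin, so untreated siblings may already have less protein than normal.

3. Put numbers on the images. One workable method is to find the middle plane of the gonad with an independent marker and average three distal regions of about 9.7 × 12.9 μm. Subtract the background from worms carrying only the driver and marker.

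4. If the germline signal is intact, keep your strain and record the measurement. If it is lower, or too dim to assess, cross the allele to sun-1p::TIR1. Apply the same exposure, verify germline loss and count oocytes. A fall would show that germline loss is sufficient.

5. In that case also test a single-tissue driver, such as intestinal ges-1p::TIR1, with matching exposure, and verify that germ cells retain the protein. Fewer oocytes would show that loss in that tissue is sufficient, without excluding roles in other somatic cells. A shorter treatment with your present driver is also worth trying, provided you repeat the imaging.

Begin the screen only when you have a condition that lowers oocyte number while measurably preserving germline phosphatase, and screen in that condition.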